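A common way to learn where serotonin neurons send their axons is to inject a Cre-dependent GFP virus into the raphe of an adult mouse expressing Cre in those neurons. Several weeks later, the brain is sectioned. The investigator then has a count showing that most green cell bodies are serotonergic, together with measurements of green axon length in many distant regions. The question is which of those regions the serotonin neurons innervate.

The natural first estimate is each region's total GFP length, G. But even FLEX vectors can express without Cre, so G = S + N, the serotonergic plus non-serotonergic lengths. N depends on where the stray neurons project, which soma counts cannot reveal. Thus G can be positive where S is zero.

S must therefore be measured locally. Co-stain each field for serotonin and its transporter, and measure C, the GFP length that either marker follows through successive confocal planes. Map only confirmed fields, reporting C/G per region and animal. Weak staining can hide genuine axons, so G − C remains unconfirmed.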